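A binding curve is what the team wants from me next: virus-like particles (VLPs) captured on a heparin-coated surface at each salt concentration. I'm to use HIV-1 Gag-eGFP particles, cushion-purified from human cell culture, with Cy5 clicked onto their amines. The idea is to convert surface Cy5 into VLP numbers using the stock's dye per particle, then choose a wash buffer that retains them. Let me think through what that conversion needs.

It needs the dye to be on the VLPs, and in this kind of stock most of it sits on a minority of co-purified extracellular vesicles. Only about 5% of VLPs pick up a detectable label. I'd risk choosing the buffer that best retains vesicles.

Before converting anything, I'll get the vesicle concentration by subtracting GFP-positive from total nanoparticle tracking counts. Vesicles from a noncoding-plasmid transfection, set to that concentration, will go through the same reaction as the stock, in triplicate with linker-free controls. After pelleting through 30% sucrose, I'll recount and calculate control-corrected dye.

I expect the stock's whole dye content, divided by its vesicles, to land near the mock's dye per vesicle. That would mean vesicles can account for the signal. Super-resolution GFP/Cy5 images will give me the labelled VLP fraction, with peaks beyond 200 nm counted separately.

The bulk figure goes in my notebook as an average across everything counted. With so few VLPs carrying Cy5, I'll build the salt curve from counts of bound GFP particles.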